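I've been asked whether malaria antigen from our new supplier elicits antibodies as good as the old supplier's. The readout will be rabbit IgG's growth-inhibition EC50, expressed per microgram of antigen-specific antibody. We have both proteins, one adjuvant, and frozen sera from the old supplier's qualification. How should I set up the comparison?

Most people would worry about unequal titres, but expressing potency per microgram of specific antibody handles that. What bothers me is the temptation to use a reference generated just once, since repeats within one setup hide its peculiarities. Tests for weak gene flow behave this way, giving decisive verdicts that can reverse when different species are included.

My fixed setup would be the qualification cohort, whose quirks I'd mistake for a supplier difference in either direction.

Limited evidence shows that identically vaccinated rabbit cohorts can differ two- to threefold in potency, for unknown reasons, and re-assaying doesn't erase it. I'll randomize one batch among both proteins and negative controls, immunize concurrently, and judge the EC50 ratio's confidence interval against a preset equivalence margin. The frozen sera will only separate drift, seen against their original values, from cohort or lot effects, seen against the fresh old-supplier group.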